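When does a trusted rule of thumb stop working? In the nematode gonad, nuclei advance at about one row per hour, so microscopists use position as a clock. That average suits early meiosis but hides a later slowdown, and applied to late nuclei it gives travel times about a third too short. A borrowed rate makes new cases seem like those that supplied it.

**Exercise.**

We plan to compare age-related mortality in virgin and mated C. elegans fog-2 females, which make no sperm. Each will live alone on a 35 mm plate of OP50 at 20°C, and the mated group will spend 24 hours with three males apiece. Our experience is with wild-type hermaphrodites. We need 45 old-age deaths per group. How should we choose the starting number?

**Solution.** We need a conversion rate, from animals started to usable deaths, and the familiar one belongs to animals that reproduce differently. Such a rate carries their biology with it. Hermaphrodites, over 90% of which die of old age, correspond to the early nuclei, and females to the late ones. If females suffer more accidents, we will start too few.

Only observation can say which accidents to expect. Over half of virgins can be lost to rupture, in which the intestine extrudes through the vulva, while only about 1% dry out on the plate wall. A day's mating nearly abolishes rupture, but can remove about half the group through internal hatching.

Assume that 40–45% of either group will die of old age, or a third for caution, and start 100–135 each, plus spares for failed matings. Results differ between laboratories, so check these rates in a pilot followed until the last death, recording the day and cause of each loss.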